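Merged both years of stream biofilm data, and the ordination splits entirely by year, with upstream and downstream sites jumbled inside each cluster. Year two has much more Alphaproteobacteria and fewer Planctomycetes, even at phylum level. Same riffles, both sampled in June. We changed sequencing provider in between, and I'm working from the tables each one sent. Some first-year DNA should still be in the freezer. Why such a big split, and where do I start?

My best bet is the provider change. Different primers can easily shift whole phyla, and some common pairs miss many Planctomycetes. Separate pipelines add to this: unmatched ASVs or taxon names alone can split an ordination. Changed extraction or a real year effect, perhaps a flood, comes next.

Ask both providers for raw reads, primers and PCR conditions. If the regions match, reprocess everything with identical trimming in DADA2 and one SILVA release. Otherwise, process separately and compare genera.

If the split survives, send six to eight first-year extracts to the new provider, with a mock community and some second-year DNA. If they join year two, it's technical, so resequence the rest. If they stay put, suspect extraction or ecology. Meanwhile, compare upstream with downstream within each year.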